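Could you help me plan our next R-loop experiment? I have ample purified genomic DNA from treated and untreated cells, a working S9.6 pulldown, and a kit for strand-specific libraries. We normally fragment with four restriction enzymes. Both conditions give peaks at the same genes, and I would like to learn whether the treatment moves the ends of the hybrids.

Your four enzymes pin most peak edges to fixed sequences, which could hide any movement. Replace them with mung bean nuclease, at 5 U in 100 µl overnight at 37 °C. It clears the displaced strand and cuts the junctions, with most hybrids surviving. Avoid substituting S1, whose misplaced edges and less reliable strand-specific profiles would undermine your comparison.

Then extract, sonicate, pull down and sequence, comparing read-start pileups between conditions. The finest resolution is only lightly validated, so check a synthetic junction before believing shifts of a few bases.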